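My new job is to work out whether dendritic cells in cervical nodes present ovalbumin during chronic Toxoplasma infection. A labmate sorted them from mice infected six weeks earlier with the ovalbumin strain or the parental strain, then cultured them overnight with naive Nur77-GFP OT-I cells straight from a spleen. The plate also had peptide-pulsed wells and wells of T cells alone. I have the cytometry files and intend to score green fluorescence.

I remember that this reporter can miss recognition in previously expanded cells left for seven days inside an infected mouse. For that design I would rely on dye dilution against parental infection. Here the responders are fresh cells stimulated for one night, so they have neither an expansion history nor days in which to lose signal. GFP suits the question. I will set my threshold on T cells alone, confirm that peptide raises the signal, and compare GFP-high percentages between the two infections, averaging wells for each source mouse.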